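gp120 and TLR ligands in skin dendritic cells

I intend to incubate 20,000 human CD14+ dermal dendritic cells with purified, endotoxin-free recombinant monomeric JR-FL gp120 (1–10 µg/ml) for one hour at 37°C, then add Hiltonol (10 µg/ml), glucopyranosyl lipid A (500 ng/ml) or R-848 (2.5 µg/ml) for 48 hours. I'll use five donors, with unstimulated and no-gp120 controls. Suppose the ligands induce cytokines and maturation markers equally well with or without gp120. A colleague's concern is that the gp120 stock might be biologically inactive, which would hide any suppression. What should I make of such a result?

Cytokines and maturation markers report the cells' response to TLR stimulation. Their induction shows that the cells and ligands work, but says nothing directly about gp120. An inactive stock and an active protein with no suppressive effect would give the same result, so the colleague's concern is logically fair.

To hide suppression, however, the stock would need to have lost most of its activity. The doses correspond to roughly 8 to 80 nM, and a stock that was only half active would still supply about 40 nM at the top dose, enough for substantial CD4 occupancy. Properly stored gp120 is a fairly robust, disulfide-bonded glycoprotein, and its binding to lectins such as DC-SIGN depends mainly on glycans that survive partial unfolding. Near-total inactivity is therefore unlikely without a history of mishandling or an unsuitable expression system. The absence of endotoxin also removes the most obvious contaminant that could offset suppression by stimulating the cells.

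Another possibility is that strong agonist doses and a 48-hour endpoint conceal a small shift in sensitivity or timing. That limits claims about weak stimulation, but substantial suppression at these doses should still appear across three ligands and several readouts, provided the cytokine assays are within range.

The result is best read as a real negative: monomeric JR-FL gp120 at 1 to 10 µg/ml does not appreciably impair these responses in CD14+ dermal dendritic cells under the conditions tested. Showing that the same lot binds soluble CD4 or a conformation-dependent antibody, and ideally DC-SIGN, would answer the colleague cheaply, and only a failure there would overturn the reading. The conclusion should not be extended to trimeric envelope, virions or other dendritic cell subsets.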